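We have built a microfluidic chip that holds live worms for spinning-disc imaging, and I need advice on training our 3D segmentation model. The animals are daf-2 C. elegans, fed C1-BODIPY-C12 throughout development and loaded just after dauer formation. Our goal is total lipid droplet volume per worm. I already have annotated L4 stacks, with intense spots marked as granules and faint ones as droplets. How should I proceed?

Make fresh annotations from dauers. Your labels suit L4s, but the intensely stained bodies in new daf-2 dauers are chiefly lipid droplets, so the model would learn to reject your target.

First load daf-2; glo-4 dauers, which are missing gut granules, alongside daf-2 dauers of equal age. Use one dye protocol and one set of acquisition settings. If both show the bright pattern, annotate those bodies as droplets and train on them. If the mutant loses it, granules are the likely source, and droplet measurements should come from fixed staining.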